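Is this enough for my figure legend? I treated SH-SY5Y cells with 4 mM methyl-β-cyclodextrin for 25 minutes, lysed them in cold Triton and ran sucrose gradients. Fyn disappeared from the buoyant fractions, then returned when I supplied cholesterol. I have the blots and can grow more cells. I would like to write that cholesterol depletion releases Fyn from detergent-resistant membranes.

Cyclodextrin extracts several kinds of lipid, so your gradients reflect whatever mixture it removed. A mild dose can displace a protein while phosphatidylcholine and sphingolipid shares drop and bulk cholesterol looks unchanged. Added cholesterol can still rescue, possibly by restoring order to membranes missing other lipids. Neither your rescue nor a lone cholesterol assay tells you what left.

Grow vehicle, treated, add-back and time-matched recovery dishes beside your gradient dishes in at least three independent experiments. Pellet their postnuclear membranes without detergent, assay protein and cholesterol, and quantify phosphatidylcholine and sphingolipids by mass spectrometry. Using amounts per milligram of protein, calculate each loss as 1 − treated/vehicle.

Your legend is supported if cholesterol alone falls and add-back returns both it and Fyn to baseline. If other lipids fall, or until you measure them, write "Fyn flotation was cyclodextrin-sensitive and restored by cholesterol loading." Then see whether reducing cholesterol synthesis reproduces the shift. Labs get mixed results, and many do see cholesterol fall, so check which pattern your cells follow.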